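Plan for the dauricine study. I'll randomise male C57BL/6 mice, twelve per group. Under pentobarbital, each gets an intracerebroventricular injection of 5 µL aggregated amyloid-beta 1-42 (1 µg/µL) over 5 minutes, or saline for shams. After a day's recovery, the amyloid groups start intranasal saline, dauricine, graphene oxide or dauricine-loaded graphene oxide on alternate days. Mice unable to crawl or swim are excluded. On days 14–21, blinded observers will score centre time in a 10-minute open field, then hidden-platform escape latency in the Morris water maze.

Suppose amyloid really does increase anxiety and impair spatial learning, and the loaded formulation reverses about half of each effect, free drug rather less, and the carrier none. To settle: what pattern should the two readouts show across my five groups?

More anxious mice stay near the walls, so anxiety lowers centre time. Poorer learners take longer to find the platform, so impairment raises escape latency. The two readouts should therefore move in opposite directions.

Could surgery or dosing produce apparent differences by slowing the mice? That would require a lasting motor effect that differed between groups. All five receive the same anaesthetic and injection volume, testing begins two weeks later, and grossly impaired animals are excluded. The four amyloid groups also share the intranasal handling. These procedures are unlikely to change the ranking.

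Take the gap between sham and amyloid plus saline as the full deficit on each measure. Graphene oxide alone leaves that gap intact, free dauricine closes less than half, and the loaded formulation closes about half. In the maze, latencies should start fairly close together and separate over training, with shams improving fastest. With twelve mice per group, the smaller differences, particularly free versus loaded drug, may not reach significance even when the means fall in order.

Expected centre time, from highest to lowest, is sham, loaded formulation, free dauricine, and then carrier and amyloid plus saline about equal. Escape latency mirrors this: it is shortest in shams, longer with the loaded formulation, longer again with free dauricine, and longest in the carrier and saline amyloid groups. The loaded group sits about halfway between the extremes on both.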